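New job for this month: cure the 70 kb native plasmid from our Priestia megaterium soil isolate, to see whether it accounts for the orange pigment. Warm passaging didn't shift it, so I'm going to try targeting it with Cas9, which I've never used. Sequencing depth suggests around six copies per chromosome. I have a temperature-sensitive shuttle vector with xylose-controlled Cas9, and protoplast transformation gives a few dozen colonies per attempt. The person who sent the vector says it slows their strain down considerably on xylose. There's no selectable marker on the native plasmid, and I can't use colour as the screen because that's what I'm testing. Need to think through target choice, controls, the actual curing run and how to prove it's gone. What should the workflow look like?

I'll cut the native plasmid without a repair template, screen by PCR, then remove the Cas9 vector. Six copies should be manageable, and a few transformants are enough.

- I'll build two separate guides against the replication region, with NGG PAMs and no close chromosomal or vector matches, avoiding candidate pigment genes.
- My controls will be uninduced cultures and a non-targeting guide carried through everything, which separates curing from Cas9 toxicity and passaging effects.
- I'll transform at 30°C, assuming that's permissive, with glucose to repress Cas9, then test 0.05 to 0.5% xylose on the control for a tolerable dose.
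- I'll induce three transformants per guide with vector selection and no glucose, plating at six hours and overnight.
- I'll screen 24 to 48 colonies per guide regardless of colour. If none is cured, I'll repeat induction or combine the guides. If Cas9 toxicity capped my dose, I'll also try one generation at about five times the growth-arresting xylose level, then plate without xylose, since cells can briefly survive more Cas9 than they can grow with. That's unproven for curing and won't help a saturated promoter, so I'll run mild induction alongside.
- Candidates get restreaked twice, since cell chains give mixed colonies, then grown at 37 to 42°C without antibiotic to lose the vector.

Proof means three widely spaced plasmid PCRs turning negative, with a chromosomal control amplifying and the parent positive. Genome sequencing will exclude integration or a shortened plasmid.

Only then will I compare pigment across three independent cured lines and the controls. Consistent loss implicates the plasmid, and restoring colour with candidate genes would clinch it.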